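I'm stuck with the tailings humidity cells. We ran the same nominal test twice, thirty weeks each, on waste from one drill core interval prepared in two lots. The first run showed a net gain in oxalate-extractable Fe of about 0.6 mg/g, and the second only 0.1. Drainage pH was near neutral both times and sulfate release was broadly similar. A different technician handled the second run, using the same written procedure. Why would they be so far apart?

My best bet is a difference in the oxalate measurement or its baseline. Similar sulfate release suggests similar sulfide oxidation, and at neutral pH nearly all that iron stays in the cell. I'd consider these causes, in order:

- The starting values differed. Oxalate also dissolves magnetite and siderite, so lots with different fines, grinding debris or storage oxidation give different backgrounds. Compare the raw before and after values, and give each lot its own baseline. On a background of several mg/g, your gap could be ordinary scatter. That background may also shrink as freshly crushed surfaces leach, so a more reactive lot could show a smaller net gain despite forming as much precipitate. Suspect this if the second lot started higher.

- The extractions differed. Light, shaking time and extra grinding all matter, and carbonate raises the pH and consumes oxalate, lowering recovery. Standardise on 0.2 M oxalate at pH 3, 1 g to 100 mL, for four hours in darkness, and check the final pH. If it rises, pretreat with pH 5 acetate and analyse that for Fe too.

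- The cells were sampled differently. Precipitates concentrate in fines, crusts and on the filter, so a scoop can miss them. Recover everything and riffle split it.

- The precipitates aged differently. Hot drying or long, damp storage can make ferrihydrite less extractable, so air-dry promptly.

The quickest test is to have one person extract archived starting and final material from both runs in one batch, in triplicate, with a reference sample. If the gap vanishes, it was analytical. If it persists, run dithionite extractions on separate splits. Similar dithionite gains point to crystallinity, while different gains point to sampling or the lots themselves. Ask both technicians to walk you through what they did, too, as procedures rarely specify everything.

Meanwhile, check cumulative sulfate. A gain of 0.6 mg/g Fe corresponds to about 2 mg/g sulfate from pyrite, or 1 from pyrrhotite, which may show which run is plausible, though a net gain can understate what precipitated. If no archives remain, base oxidation rates on sulfate, allowing for any initial gypsum, and blend both lots for duplicate cells next time.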